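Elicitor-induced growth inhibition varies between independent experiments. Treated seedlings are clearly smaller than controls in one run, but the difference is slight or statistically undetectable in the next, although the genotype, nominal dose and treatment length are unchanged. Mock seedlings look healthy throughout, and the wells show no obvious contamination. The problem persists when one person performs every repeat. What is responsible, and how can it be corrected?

The likeliest cause is variation in the seedlings' stage and growth rate when treatment begins, followed by variation in the dose they really receive. Inhibition reflects growth lost during treatment, so older or slower seedlings can look healthy yet show little effect.

Start by plotting percentage inhibition against mock weight for your past runs. Unusually heavy or light mocks in the weak runs suggest the first or third cause below. Steady mocks with shifting treated weights suggest the second.

1. The starting material differs. Even a day's development matters. Use one seed lot, fix the stratification time, and transfer size-matched seedlings at the same age and time of day. For Arabidopsis, stratify for two to three days and transfer after four or five days in the light.

2. The active dose differs. Peptides such as flg22 stick to plastic when dilute and can deteriorate with repeated thawing. Freeze single-use aliquots at 100 µM or above in low-binding tubes, and dilute into one batch of medium just before use. For chitin or other polymers, keep to one lot and preparation method.

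3. Growth conditions drift. Keep sucrose, pH, volume, light and shelf position constant. A typical Arabidopsis setup is one seedling in 1 mL of half-strength MS with 1% sucrose at pH 5.7. In other species, that sucrose may leave flg22 inhibition weak or erratic, so compare treatment medium with and without it, and omit it if inhibition becomes reproducible and mocks stay healthy. Seal with micropore tape and put mock and treated wells on every plate, balanced across edge positions.

4. The assay is underpowered. Use at least 12 seedlings per treatment and blot them identically, since retained liquid can mask the difference. Analyse log weights across all runs with experiment as a block, because significance can come and go while the effect stays similar.

To separate the main causes in one experiment, test your current stock against a fresh one on seedlings of two ages, two days apart. Include a dose series, such as 10, 100 and 1,000 nM for flg22, then adopt the lowest dose giving near-maximal inhibition as a reference in every run.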